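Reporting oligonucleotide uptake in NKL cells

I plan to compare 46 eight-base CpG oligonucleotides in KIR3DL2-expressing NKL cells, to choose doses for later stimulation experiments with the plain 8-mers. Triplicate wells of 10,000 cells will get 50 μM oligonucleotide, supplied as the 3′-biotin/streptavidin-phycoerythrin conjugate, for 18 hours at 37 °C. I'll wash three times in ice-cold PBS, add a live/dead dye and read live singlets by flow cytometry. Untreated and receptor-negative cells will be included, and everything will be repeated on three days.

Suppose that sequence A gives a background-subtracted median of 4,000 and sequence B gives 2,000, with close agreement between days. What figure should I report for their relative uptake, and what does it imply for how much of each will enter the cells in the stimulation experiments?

The obvious reading is that A is taken up twice as well as B, so you would need less A in the stimulation experiments.

For that to carry over, the label would have to leave the oligonucleotide's behaviour largely intact. An 8-mer is roughly 2.5 kDa, while streptavidin-phycoerythrin is roughly 300 kDa, over a hundred times heavier. Streptavidin can also display several oligonucleotides at once, turning weak binding into strong multivalent binding and clustering KIR3DL2, which can alter internalisation. Sharing the tag does not cancel these effects, because avidity and obstruction of the 3′ end can affect sequences differently, even reversing their order. Receptor-negative cells test the conjugate's receptor dependence, and agreement between days shows precision, but neither tells you how a free 8-mer behaves. Cold PBS also leaves some surface-bound conjugate in the signal.

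To choose doses, run dose-response stimulations with the plain 8-mers. If you need uptake itself, measure unmodified oligonucleotide by LC-MS, or use an internal radiolabel, after stripping surface-bound material.

Report that A's conjugate gave 2.0 times the cell-associated fluorescence of B's under these conditions. That figure does not establish how much of either plain 8-mer will enter the cells, or even that A will enter more readily.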